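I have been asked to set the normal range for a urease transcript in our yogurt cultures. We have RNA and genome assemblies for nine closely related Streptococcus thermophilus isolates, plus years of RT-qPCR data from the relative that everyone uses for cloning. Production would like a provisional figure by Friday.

Ordinarily I would borrow the cloning strain's value, but its convenience may reflect a missing restriction-modification system, whose methylation can alter transcription. BM110 is my warning. It lacks SagCOH1II, which roughly nine in ten fellow CC17 group B streptococci carry, so it transforms easily and expresses nanR as weakly as a deletion mutant. Urease may be unaffected, so I need to check. I will compare intact systems across our assemblies, confirm methylation by digestion, and group normalized expression by carriage. If the groups differ, each gets its own range.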